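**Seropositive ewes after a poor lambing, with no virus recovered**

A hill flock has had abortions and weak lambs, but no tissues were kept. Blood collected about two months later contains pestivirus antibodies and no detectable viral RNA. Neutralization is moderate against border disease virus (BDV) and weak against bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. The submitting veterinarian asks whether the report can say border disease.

**Possible cause:** BDV fits, but so does a CSFV-related ovine pestivirus. Its antibodies can react weakly with genotype 1 CSFV, including Alfort/187, and tens of times more strongly with genotype 2.

**Action:** Hold the report and repeat the test.

1. Add genotype 2 CSFV, preferably both Diepholz and Catalonia01, and make this routine for first submissions. Another genotype 1 strain will not close the gap.
2. Titrate these to endpoint alongside Alfort/187, BVDV-1, BVDV-2, local and reference BDV, and the ovine virus if obtainable.
3. Compare each species' highest titer, serum by serum. Never average genotypes. Require a fourfold lead and agreement among ewes.

**Interpretation:** BDV is probable only if it still leads with genotype 2 included. If genotype 2 leads BDV and BVDV fourfold, suspect the ovine virus and contact the veterinary authority, since titers cannot exclude or prove CSFV.

**Verification:** Support for this pattern is narrow, and its specificity has not been measured. Sequence viral RNA from any later placentas, fetuses or weak lambs.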